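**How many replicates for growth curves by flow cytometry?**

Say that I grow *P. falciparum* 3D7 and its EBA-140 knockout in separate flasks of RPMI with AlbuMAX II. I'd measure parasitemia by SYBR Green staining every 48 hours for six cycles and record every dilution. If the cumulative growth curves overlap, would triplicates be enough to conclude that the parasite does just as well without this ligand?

Put your extra flasks into a human serum arm. In AlbuMAX, this knockout's disadvantage is barely detectable, so the curves could well overlap. In serum, expect it to multiply only a little more than half as much as wild type per cycle. Further AlbuMAX replicates would never show you that.

Adapt both lines to 0.5% AlbuMAX II and, separately, to 10% non-heat-inactivated O+ serum. Start all four combinations together from synchronized rings, with the same red cells and fixed supplement lots. Multiply each parasitemia by the cumulative dilution factor, then fit ln(corrected knockout parasitemia/corrected wild-type parasitemia) against cycle number within each medium. The cost is minus the slope, and a halving per cycle corresponds to about 0.7.

If you have qPCR available, you can also mix the lines 1:1 in each medium and follow their ratio directly, so that both experience identical handling. With either readout, show the serum and AlbuMAX results next to each other and base your statement about the ligand on both.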